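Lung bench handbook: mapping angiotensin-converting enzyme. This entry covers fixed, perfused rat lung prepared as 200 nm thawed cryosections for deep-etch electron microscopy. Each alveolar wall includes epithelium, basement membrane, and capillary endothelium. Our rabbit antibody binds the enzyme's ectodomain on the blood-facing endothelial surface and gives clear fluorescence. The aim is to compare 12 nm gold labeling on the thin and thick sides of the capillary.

1. Choose the detection scheme by where the epitope sits. Targets embedded in basement membrane can fluoresce well yet attract little gold, probably through poor penetration, and warrant an unconjugated bridge followed by gold against the bridge's species. This enzyme faces an open vessel lumen, so use the standard two layers.
2. Refix in 4% paraformaldehyde for 20 minutes to stabilize the sections, wash, and quench leftover aldehyde with 50 mM glycine in PBS.
3. Block with 2% BSA/PBS to limit nonspecific sticking.
4. Incubate with the rabbit primary overnight at 4°C. Give three 20-minute PBS washes so that unbound antibody cannot capture gold.
5. Add gold anti-rabbit IgG at about 1:15 for two hours at room temperature. It can reach these primaries directly, and the shorter linkage keeps particles closer to the enzyme.
6. Give three 10-minute PBS washes, then secure the label with 2% glutaraldehyde.
7. Count particles per length of luminal membrane on each side, alongside a no-primary section, so that neither membrane length nor background is mistaken for enrichment.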